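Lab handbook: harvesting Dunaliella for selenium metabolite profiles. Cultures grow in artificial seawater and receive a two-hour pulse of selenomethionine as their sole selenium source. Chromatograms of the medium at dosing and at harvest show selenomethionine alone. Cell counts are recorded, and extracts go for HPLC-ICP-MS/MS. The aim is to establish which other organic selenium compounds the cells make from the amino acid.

These cells receive only selenomethionine, and no selenite appears in their medium. In selenite-fed cultures, surface-bound selenite can outlast saline rinsing and be mistaken for cell contents, which justifies adding phosphate to the washes. Here there is no external selenite to displace, so use ordinary isotonic saline.

1. Chill NaCl solution matched to the medium's osmolality, because these wall-less cells can leak under osmotic shock.
2. Centrifuge the culture at 4 °C, using the gentlest setting that pellets your strain well. Cooling slows further metabolism, and gentle handling limits breakage.
3. Remove the supernatant thoroughly, since it contains unused selenomethionine.
4. Resuspend in the cold saline and spin again, for three rinses in all. Each one dilutes the medium trapped between cells.
5. Count a portion of the last suspension, so that handling losses do not distort amounts per cell.
6. Freeze the pellet promptly in liquid nitrogen to halt metabolism, then extract and profile the products as usual.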